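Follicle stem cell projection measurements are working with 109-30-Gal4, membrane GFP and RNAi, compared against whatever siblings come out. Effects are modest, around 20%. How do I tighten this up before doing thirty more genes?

Replace the sibling controls first, because balancers and background can produce a 20% difference by themselves. Cross the same driver and GFP stock to a control matched to each RNAi library and landing site, such as luciferase or mCherry RNAi at attP2 or attP40 for TRiP lines. That also matches the number of UAS transgenes sharing Gal4. Include it and your most reliable hit in every batch. Give every fly exactly one copy of 109-30-Gal4, since it is inserted in *sickie* (*sick*), which projections need to grow, and even one copy might shift your baseline.

Next, standardize the females, since follicle stem cells respond strongly to diet. Keep cross direction, density, age and temperature constant, with males present and fresh yeast daily. If you add tub-Gal80ts, rearing at 18°C and shifting adults to 29°C for about a week excludes developmental effects.

Measure blind and in 3D, with fixed rules for identifying stem cells relative to the Fas3 border and for calling projection tips. Keep imaging settings constant, as dimmer projections look shorter. Treat the fly as the replicate, starting with about ten females across three independent crosses and three to five germaria each.

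Before scaling up, repeat two current hits this way and use the variation between flies to set your sample size. Then screen five or six genes per batch, compare within batches, and control the false discovery rate. Confirm hits with a nonoverlapping RNAi or mutant MARCM clones, which also let you trace individual projections unambiguously. If *sick* is on your list, use RNAi, because the driver fails to complement the lethal allele sick^NP0608, leaving essentially no adults with both. Other *sick* alleles need a pilot cross.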